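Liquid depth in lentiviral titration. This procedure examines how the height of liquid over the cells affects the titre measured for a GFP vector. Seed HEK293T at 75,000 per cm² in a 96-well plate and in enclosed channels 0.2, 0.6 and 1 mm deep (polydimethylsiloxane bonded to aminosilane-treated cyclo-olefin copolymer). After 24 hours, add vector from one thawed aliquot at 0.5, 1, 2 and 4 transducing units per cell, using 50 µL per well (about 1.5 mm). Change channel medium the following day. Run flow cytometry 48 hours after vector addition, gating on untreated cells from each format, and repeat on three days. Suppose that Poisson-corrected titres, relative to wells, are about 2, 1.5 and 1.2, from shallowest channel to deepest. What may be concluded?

The obvious reading is that shallower liquid gives a higher measured titre, with about a twofold gain at 0.2 mm over a standard well. This makes physical sense. A lentiviral particle diffuses only roughly half a millimetre to a millimetre in a day, and it loses infectivity over a similar period. At the same dose per cell, a thinner layer holds the vector at a higher concentration near the cells, so more of it reaches them while still active.

What could undo this is that channels differ from wells in more than depth. Their aminosilane surface, silicone walls, enclosure and handling might alter cell growth or vector uptake. If one channel depth had been compared with wells, these effects could not be separated from liquid height.

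Here, however, the three channels share their materials and handling, and titre still rises from 1.2 to 1.5 to 2 as depth falls. A general benefit of the device would lift all three alike. The deepest channel also comes close to the well, and extending the trend to 1.5 mm gives a ratio of roughly 1, leaving little for a device effect to explain. The likeliest effects that grow as channels get shallower, namely vector loss to the walls and nutrient depletion, would tend to lower titre. Changing the channel medium removes remaining vector, so that too would reduce the channels' advantage. Gating on untreated cells from each format accounts for differences in background fluorescence.

The depth interpretation holds. Provided the ordering is consistent across the three days, reducing depth from 1 mm to 0.2 mm raises measured titre about 1.7-fold, and the shallowest channel gives about twice the well value. Since the stock is the same throughout, the wells undercount its infectious particles, and functional titres should be reported with the liquid depth used.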